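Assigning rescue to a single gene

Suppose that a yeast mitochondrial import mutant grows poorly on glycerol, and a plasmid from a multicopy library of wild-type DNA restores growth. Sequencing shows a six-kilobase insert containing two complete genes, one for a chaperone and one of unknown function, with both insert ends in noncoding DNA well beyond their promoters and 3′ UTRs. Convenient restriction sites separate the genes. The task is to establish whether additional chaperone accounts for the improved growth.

A hurried report would credit the chaperone because its function fits, although the neighbouring gene could be responsible. Routine subcloning resolves this.

Before proceeding, consider whether the plasmid encodes normal proteins. When an insert ends within a reading frame, vector sequence can supply a foreign tail, and a tagged subclone can imitate its effect. Rescue may then be wrongly ascribed to dosage. In this plasmid, however, both junctions lie outside the genes, and each gene retains its start and stop codons. No such fusion can form, so reconstructing junction alleles or comparing artificial tails would serve no purpose. The standard procedure applies.

1. Return the purified library plasmid to fresh mutant cells. Renewed rescue shows that growth depends on the plasmid and not on a chromosomal change in the original colony.

2. Use the restriction sites to move each gene separately into the same multicopy vector, retaining its promoter and 3′ UTR. Verify both subclones.

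3. Transform the mutant with each subclone, the parent plasmid and empty vector. Include a wild-type strain carrying empty vector as a growth reference.

4. Adjust several independent transformants to equal density and spot tenfold dilutions together on glycerol. Spot a glucose plate as well to check that similar numbers of cells were applied.

5. Compare each subclone with its parent. If the chaperone fragment rescues comparably, report the chaperone gene as a dosage suppressor. If the neighbour rescues, assign the effect to that gene. If neither does, test whether both are needed together or whether subcloning removed something important.

These genomic subclones encode unmodified proteins, so a positive result can be read directly as suppression by extra copies of the wild-type gene. Should a tagged version be made later for blotting, compare it with the untagged subclone already in hand.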